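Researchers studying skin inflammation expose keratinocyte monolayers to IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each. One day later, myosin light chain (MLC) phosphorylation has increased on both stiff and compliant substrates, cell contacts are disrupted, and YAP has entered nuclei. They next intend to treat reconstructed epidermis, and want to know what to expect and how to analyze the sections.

Question 1. The usual approach assumes that a response seen on compliant substrates will hold in tissue, but here it can give the wrong sign. Why?

Matching stiffness does not give a monolayer differentiated layers. Its cells pull against matrix, while suprabasal cells rely on one another. The cytokines enlarge matrix adhesions but weaken junctions and hinder differentiation, which may explain why the models diverge. The researchers should expect less phospho-MLC in epidermis at 24 hours.

Question 2. How should they test that expectation?

They should first locate both forms in untreated tissue. The Ser19 form is typically cytoplasmic and mostly basal, and the Thr18/Ser19 form traces spinous and granular cell borders. Treatment should weaken both and interrupt those borders. Within each model, they calculate (treated mean − background)/(control mean − background), covering the whole epidermis before assessing separate layers and border continuity. Independent pilots provide the effect size. Induction of IL-8, CCL20 or IL-36γ, together with a phospho-MLC rise in parallel monolayers, shows that a decrease is not failed stimulation. Evidence for the reversal comes chiefly from one immortalized line, so other cells, stimuli and times need their own test. Staining also does not measure force.

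Question 3. What else should they examine, and what does it mean?

They should stain keratin 10 to follow differentiation and measure E-cadherin and β-catenin protein, whose transcripts may not shift. A 48-hour sample makes junctional loss clearer. YAP is scored as mean nuclear over neighboring cytoplasmic intensity after background subtraction. Junction disruption and nuclear YAP occur in both models, so neither implies greater MLC phosphorylation.

Finally, inhibitors help distinguish junction effects from motor effects. Blebbistatin and Y-27632 alone disturb contacts and increase nuclear YAP in monolayers. In inflamed tissue, inhibiting ROCK2 with 20 μM KD025 should preserve contacts and restrain YAP without clearly altering diphosphorylated MLC, although off-target action remains possible.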